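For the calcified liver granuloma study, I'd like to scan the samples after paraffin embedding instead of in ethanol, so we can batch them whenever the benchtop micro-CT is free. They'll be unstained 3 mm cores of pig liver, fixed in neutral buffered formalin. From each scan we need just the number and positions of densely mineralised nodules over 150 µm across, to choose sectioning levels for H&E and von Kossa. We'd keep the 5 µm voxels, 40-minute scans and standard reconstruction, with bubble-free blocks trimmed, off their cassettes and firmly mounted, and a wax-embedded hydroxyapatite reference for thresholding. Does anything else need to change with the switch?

Embedding takes the cores through graded alcohols, a clearing agent and wax at around 60 °C. None of these appreciably dissolves calcium phosphate. Acid or a chelator would, but the formalin is neutral buffered and there is no decalcification step. The solvents do extract lipid and shrink soft tissue, which moves the nodules slightly relative to one another. Here that favours the switch, since the tissue had to be processed for histology anyway and the scan will now record the geometry of the block you actually cut.

Wax also replaces ethanol as the background in the image. That could matter for subtle boundaries in unstained liver, but dense mineral attenuates far more strongly than either wax or tissue. A 150 µm nodule spans thirty voxels, so edge blurring will not hide it or meaningfully shift its centre. The hydroxyapatite reference sits in the same medium, which makes it appropriate for the threshold, and modest beam hardening matters little when you want counts and positions without mineral densities.

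Wax can soften or creep when warm, and movement would blur a 40-minute scan. However, a benchtop chamber normally stays well below its melting range, and your blocks are small and firmly mounted. Trimming them and removing the cassettes takes surplus material out of the beam and leaves room to reach the same magnification. Trapped air is already dealt with, and would in any case fall at the opposite end of the grey scale from mineral. The X-ray exposure should not harm H&E morphology, nor will it remove the phosphate on which von Kossa staining depends.

Nothing else needs to change. Embed the cores and scan them in batches with the settings you have described.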